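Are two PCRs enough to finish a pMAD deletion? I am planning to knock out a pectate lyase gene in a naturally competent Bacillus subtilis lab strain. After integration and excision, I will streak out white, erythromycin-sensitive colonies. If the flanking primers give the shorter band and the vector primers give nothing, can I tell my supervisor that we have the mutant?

Those are the customary checks, but they show only that the locus is edited and the backbone is gone. A clone can pass both and still carry the gene somewhere else. This rests on a passing observation with pMAD in B. subtilis 1A700. Nobody knows why or how often it happens, so I wouldn't assume it is common in your strain, but looking is cheap.

I would start with a third PCR whose primers both sit within the stretch you removed, away from anything shared with related lyase genes. Run the parent as a positive control and water as a negative, and amplify an unrelated locus from each clone to show that its DNA works.

If you get a band, restreak and repeat on fresh DNA. Losing the band suggests stray parental cells or contamination, while a clone that keeps it should be thrown out. Should they all keep it, sequence the product and then the genome.

Tell your supervisor you have the mutant once a clone passes your two checks and is also negative inside the gene, with good controls.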